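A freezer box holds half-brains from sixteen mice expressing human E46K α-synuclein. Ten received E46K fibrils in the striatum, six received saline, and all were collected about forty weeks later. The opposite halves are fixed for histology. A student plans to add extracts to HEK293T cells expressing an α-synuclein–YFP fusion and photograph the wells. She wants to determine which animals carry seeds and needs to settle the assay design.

The design follows from what must happen before a bright spot appears.

A seed first has to recruit reporter into its own fold. That favors a reporter containing E46K.

The aggregates must then persist as the cells multiply. In a simple model, aggregate material grows at rate k and cells double in time T, so the amount per cell is A(t) = A(0) × exp[(k − ln 2/T) × t]. In neurons the division term vanishes, and even a small k yields inclusions over months. With daily division, k must exceed about 0.7 per day for the amount per cell to rise. A perfectly matched reporter could therefore stay blank with heavily affected brain.

Meeting both requirements means retaining E46K and adding a mutation that hastens aggregation. The student should use full-length E46K,A53T α-synuclein–YFP. A53T alone can also miss these seeds, presumably through poor fit.

The model is plausible but untested, so she should pilot E46K with and without A53T on brain already shown to contain aggregates. Recombinant fibrils cannot stand in, because their reporter preferences can change in an animal. Other seeds need their own choice, and multiple system atrophy seeds require wild-type or A53T reporters because E46K blocks them.

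Total signal depends on cell number, so at about four days she should divide aggregate fluorescence by cell count. Each construct has its own baseline, so she should compare it with saline brains on that same construct and keep the best discriminator.

A blank well can reflect either absent seeds or failed propagation. Phosphorylated α-synuclein staining and blots for insoluble total α-synuclein help distinguish these, although seeds can exist without stained inclusions.

A bright well could reflect the original injection. Its greatest possible concentration is injected mass × fraction of brain per well ÷ well volume, which must fall well below the detection limit from a fibril titration.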